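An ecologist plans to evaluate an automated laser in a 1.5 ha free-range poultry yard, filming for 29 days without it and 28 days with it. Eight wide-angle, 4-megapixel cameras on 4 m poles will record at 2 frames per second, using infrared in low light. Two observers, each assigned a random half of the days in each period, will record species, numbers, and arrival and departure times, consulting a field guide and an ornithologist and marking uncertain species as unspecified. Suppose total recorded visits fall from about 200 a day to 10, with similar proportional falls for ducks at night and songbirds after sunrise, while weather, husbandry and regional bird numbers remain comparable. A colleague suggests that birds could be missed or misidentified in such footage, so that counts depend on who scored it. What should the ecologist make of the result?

The obvious reading is that the laser deters wild birds. Recorded visits fell by about 95%, while weather, husbandry and regional bird numbers stayed comparable.

Could scoring have produced that fall? Some birds will certainly be missed in wide-angle or infrared footage, especially small or distant ones, and two observers will not agree perfectly. To turn 200 visits into 10, however, detection would have to be about twenty times worse during the laser period. The same cameras cover the same ground throughout, and each observer scores a random half of the days in each period, so differences between them affect both periods alike. If, for illustration, one noticed 90% of visits and the other only 60%, about 75% would be recorded in each period. That would lower the totals and add daily scatter, but leave the proportional reduction essentially unchanged.

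Misidentification matters even less to the total, because a bird given the wrong name or marked as unspecified still counts as a visit. It could blur comparisons between similar species, but it cannot remove 190 visits a day. Poor night-time visibility is no better as an explanation, since both periods share it, and songbirds filmed after sunrise declined by about the same proportion as ducks filmed under infrared. Even an observer who expected the laser to work would be swayed mainly over borderline sightings, and would hardly overlook nineteen of every twenty birds previously visible.

The straightforward reading therefore holds. The counts may somewhat understate the true number of visits, but observer error cannot plausibly account for a change this large in a design balanced this way. The ecologist should report that the laser reduced wild bird visits to this yard by about 95% over the study period, with similar effects on ducks at night and songbirds after sunrise.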